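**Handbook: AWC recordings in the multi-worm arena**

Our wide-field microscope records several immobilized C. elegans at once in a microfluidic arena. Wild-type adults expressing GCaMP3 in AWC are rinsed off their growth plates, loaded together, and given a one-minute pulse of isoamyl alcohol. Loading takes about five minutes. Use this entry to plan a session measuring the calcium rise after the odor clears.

1. Hold worms on a food-free plate before loading. Adults straight from food are expected to give a flat mean after odor removal, so filling the arena with more of them is unlikely to help.
2. Pilot 0, 15, 30, 60 and 120 minutes off food, with at least ten fresh animals each, and adopt the shortest reliable interval. The required time is unknown, and results on feeding dependence are mixed across labs, so check it here.
3. Log and match the time from leaving food to stimulation. Minutes in the arena count too.
4. Run buffer-only switches at that interval, because longer starvation can increase spontaneous activity.
5. Calculate ΔF/F₀ = (F − F₀)/F₀, where F₀ is mean fluorescence in a fixed baseline window. Plot individual peaks after removal beside the mean and the buffer controls, since noise alone gives positive peaks.
6. If a load is flat, test starved wild-type worms in the same session. Their response would confirm that the indicator and odor delivery work.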